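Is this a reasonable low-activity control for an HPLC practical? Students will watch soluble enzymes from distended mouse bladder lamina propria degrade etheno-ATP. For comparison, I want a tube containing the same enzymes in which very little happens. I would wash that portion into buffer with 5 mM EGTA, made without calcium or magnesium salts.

Yes. The trouble comes when magnesium remains in a calcium-free EGTA buffer. These enzymes then degrade ATP more quickly and ADP more slowly, though labs' experiences differ and you would need to try each substrate separately.

Your recipe leaves out magnesium too. With both ions absent and EGTA present, ATP breakdown nearly stops, which is just what you want. Match the pH at 7.4, wash the active portion equally in normal buffer, and have students sample both tubes at the same times, including zero. Use the control as designed.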